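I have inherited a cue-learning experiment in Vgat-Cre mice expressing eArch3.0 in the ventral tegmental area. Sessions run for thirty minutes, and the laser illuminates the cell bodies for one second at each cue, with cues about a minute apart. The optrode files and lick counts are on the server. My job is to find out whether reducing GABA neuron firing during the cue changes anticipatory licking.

Do I need another opsin? I would pick eNpHR3.0 for minutes of unbroken light, because Arch's hold on these cells can slip within the first minute. But my half-hour session contains only one-second exposures with long dark gaps, and Arch handles those well. I will keep it. Experience with these tools differs between labs, so I will confirm in our files that firing drops during the pulses. Then I will compare cue-evoked licking with that of identically illuminated fluorophore-only mice, as usual.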